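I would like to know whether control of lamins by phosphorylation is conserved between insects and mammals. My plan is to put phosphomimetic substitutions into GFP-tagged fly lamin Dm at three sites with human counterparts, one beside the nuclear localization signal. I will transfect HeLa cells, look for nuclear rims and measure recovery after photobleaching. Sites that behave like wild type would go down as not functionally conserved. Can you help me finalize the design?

Make eight constructs: wild type and all three mutants, each with its CaaX farnesylation motif working and disabled. In human cells, a fly lamin phosphomimetic beside the localization signal is mainly nuclear and reaches the rim when CaaX works. Without CaaX it is mostly cytoplasmic, although wild type still enters the nucleus. That mutant's intact form reportedly has normal mobility in fly cells too, so your two readouts could discard a site that matters.

Run all eight in HeLa, scoring rims and distribution in about 200 cells each at 24 and 48 h. Call cells nuclear or cytoplasmic when at least 75% of the signal is there, and mixed otherwise. Bleach rim, nucleoplasm and cytoplasm separately, comparing each only with its counterpart.

Because disabling CaaX weakens rim targeting by itself, judge every mutant against the matching wild type at similar expression. If a gap emerges or widens greatly without CaaX, report CaaX-dependent masking and keep both forms. Otherwise, continue with the intact protein. In your conservation table, enter "no detected effect" only for sites that match wild type both ways.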